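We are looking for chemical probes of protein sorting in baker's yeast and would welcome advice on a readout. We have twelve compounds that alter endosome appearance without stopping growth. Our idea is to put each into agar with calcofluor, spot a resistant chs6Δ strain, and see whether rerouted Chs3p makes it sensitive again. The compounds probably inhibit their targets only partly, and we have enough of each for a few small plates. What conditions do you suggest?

Run the assay on pH 7.0 synthetic complete agar at roughly 50 µg/mL calcofluor. Partial inhibition will probably return only a little chitin, which YPD can mask. Going to 100 µg/mL on YPD risks false hits, since impaired trafficking can sensitize cells there without adding chitin. The reportedly greater chitin synthesis on synthetic medium may help weak effects register.

Prepare the agar at nine-tenths of its final volume, sterilize it and let it cool. Make up the volume with sterile 0.7 M potassium phosphate, pH 7.0, or the calcofluor will precipitate. Pour four conditions: solvent alone, solvent with dye, compound alone and compound with dye. Spot tenfold dilutions, incubate at 30°C and inspect on the second and third days. A candidate reproducibly inhibits growth with dye beyond what either agent does alone.

These conditions have only limited support, from mutants, so calibrate before spending compound. Find the lowest dye dose that reveals weakly restored chs6Δ apl6Δ while sparing unrestored chs6Δ apl1Δ. Finally, accept a hit only if treated cells contain more chitin than solvent controls.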